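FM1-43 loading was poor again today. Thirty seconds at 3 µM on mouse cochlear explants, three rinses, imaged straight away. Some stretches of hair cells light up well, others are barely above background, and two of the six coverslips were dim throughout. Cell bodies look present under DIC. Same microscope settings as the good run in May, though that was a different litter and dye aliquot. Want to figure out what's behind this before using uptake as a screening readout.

My best bet is damaged tip links or uneven dye access, both arising during preparation. Hair cells can look intact under DIC without transducing, and a weak aliquot alone wouldn't give bright and dim stretches on one coverslip.

In the order I'd check them:

- Bundle damage would give abrupt dim patches. I'll inspect bundles at high power, handle only the tissue edges, keep explants submerged and use about 1.3 mM calcium during dissection, with no chelators.
- Residual tectorial membrane or folded tissue could slow access during a 30 second dip. I'll check whether dim stretches are covered and add dye premixed.
- Age and position could explain a smooth gradient, since transduction matures from base to apex over the first postnatal week. I'll match May's age and days in culture, and compare the same turn.
- Channel blockers could dim whole coverslips, so I need to check the medium for streptomycin or gentamicin and use ampicillin instead.
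- The aliquot may be contributing to overall dimness, which a fresh one will show.

Next run, I'll split littermate cochleae between old and fresh dye, keeping 3 µM for 30 seconds with fixed temperature and time to imaging. I'll include freshly dissected tissue as a positive control, and an explant pretreated with 5 mM BAPTA in calcium-free solution for 10 to 15 minutes to break tip links. Afterwards I'll fix and stain with phalloidin. Disrupted bundles in the dim stretches would point to handling, while good acute loading with poor cultured loading would implicate culture conditions. Normal bundles won't rule out broken tip links, so if acute tissue is patchy I'll try overnight recovery. Longer loading would only add endocytic signal.

Before screening, I want clear separation from the BAPTA control across three litters, counting each animal as a replicate. If loading stays erratic, I'll check bright and dim regions with transduction recordings.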